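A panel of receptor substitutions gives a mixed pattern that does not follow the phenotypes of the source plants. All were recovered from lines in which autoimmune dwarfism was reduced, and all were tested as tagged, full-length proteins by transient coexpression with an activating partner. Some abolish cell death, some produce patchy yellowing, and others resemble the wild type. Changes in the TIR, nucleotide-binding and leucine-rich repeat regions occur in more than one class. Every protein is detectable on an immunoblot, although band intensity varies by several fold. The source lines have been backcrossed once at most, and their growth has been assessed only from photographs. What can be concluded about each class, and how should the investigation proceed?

The panel identifies candidate loss-of-function alleles, but does not yet establish mechanisms or explain the rescue. Substitutions that abolish death impair either function or accumulation. Patchy yellowing suggests partial activity, though uneven expression can look identical. Wild-type behavior may reflect a weak defect masked by overexpression, a requirement bypassed by the partner, or a different causal mutation in the source line. Mixed classes within each domain are unsurprising.

I would proceed in this order:

1. Regrow the lines beside the dwarf parent and wild type, confirm genotypes, and measure rosette size and PR1 expression. Some mismatches may disappear.
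2. Start backcrosses to the dwarf parent now, then test cosegregation in roughly 100 F2 plants, prioritizing discordant lines.
3. Titrate receptor inoculum at OD600 0.05, 0.15 and 0.5, holding partner and total density constant. Include wild type and an inactive control on each leaf, and score blind or measure ion leakage across three experiments.
4. If the wild-type TIR fragment triggers death alone, retest the TIR substitutions in it without partner, since the overexpressed full-length pair can hide signaling defects. Reproducibly reduced death in either format, with normal accumulation, counts as impairment. The fragment may also flag changes the plant tolerates, so confirm these genetically.
5. Blot samples taken before collapse. A mutant that fails at an abundance sufficient for wild type has a functional defect.
6. Test representative alleles under the native promoter in a receptor knockout carrying the autoimmune trigger, using several independent lines.

If rescue segregates away from a substitution, sequence bulked rescued F2 plants. Save interaction and oligomerization assays for stable, confirmed mutants.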